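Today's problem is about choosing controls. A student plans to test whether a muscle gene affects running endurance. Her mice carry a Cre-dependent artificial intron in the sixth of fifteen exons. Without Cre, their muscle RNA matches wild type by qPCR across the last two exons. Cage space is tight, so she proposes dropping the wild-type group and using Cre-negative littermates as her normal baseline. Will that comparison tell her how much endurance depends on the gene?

It will only if those littermates make normal amounts of intact message, and she hasn't measured that. The artificial intron's donor can reach past the remainder of exon six and splice onto exon seven. At a susceptible locus, that remainder disappears from a fraction of transcripts without Cre and from practically all with it. The last two exons are still there to be counted. Her baseline could thus be partly impaired, making the knockout's effect look too small.

She should assay the junction of that remainder with exon seven in all three genotypes. Subtract the reference gene's Ct, subtract the corresponding wild-type difference, and calculate 100 × 2^(−ΔΔCt). A percentage below the distant assay's points to skipping, which she can confirm by sequencing RT-PCR products spanning exon six.

She also needs an insertion site where the missing piece shifts the frame and brings an early stop. Otherwise her knockout might keep working protein.

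Experience with these introns is mixed, and the prevalence of skipping is unknown. She must examine her own line and keep both control groups.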